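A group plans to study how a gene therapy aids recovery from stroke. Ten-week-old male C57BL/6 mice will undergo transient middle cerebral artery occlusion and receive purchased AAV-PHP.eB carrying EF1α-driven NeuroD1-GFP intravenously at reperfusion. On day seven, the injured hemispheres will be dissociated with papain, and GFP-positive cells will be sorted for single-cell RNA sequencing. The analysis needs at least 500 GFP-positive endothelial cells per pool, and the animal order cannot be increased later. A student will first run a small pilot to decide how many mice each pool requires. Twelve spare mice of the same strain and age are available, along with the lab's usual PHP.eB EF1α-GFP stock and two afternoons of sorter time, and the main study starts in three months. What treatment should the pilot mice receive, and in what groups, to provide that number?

The tempting pilot is our usual GFP stock in healthy mice, so let's see whether its yield would carry over.

Suppose, purely as assumptions, that we recover 20,000 endothelial cells per hemisphere, 5% are detectably green, and half survive capture and quality filtering. That gives 20,000 × 0.05 × 0.5 = 500 cells, or one mouse per pool. At 1% green, we get 100 cells and need five mice. Guesswork can't size the order, and a severalfold mismatch in the pilot would matter.

Strain and age already match, and C57BL/6 mice have the endothelial receptor PHP.eB uses. But we can't skip the stroke, which changes perfusion, vector access and cell recovery.

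Could we give stroke mice the usual stock? It shares the capsid and promoter, so entry should be similar. However, we count cells that are alive, green and recognizably endothelial after seven days. GFP coupled to NeuroD1 may be dimmer, and a fate-changing transcription factor could alter endothelial survival or identity. The purchased lot may also differ in potency. None of these losses is certain, but the usual stock can't reveal any of them. Three months should allow us to buy the real vector and run a one-week experiment, though we should order now because the spare mice are aging.

Splitting the mice between vectors would tell us how the stocks differ, but would halve our information on the number we need, with stroke deaths still to come.

So we should give all twelve mice the occlusion and the purchased NeuroD1-GFP vector at reperfusion, using the main study's lot and dose. We run two cohorts of six, each reaching day seven on a sorter afternoon, and process each as two pools of up to three injured hemispheres. Using the planned papain protocol, we count live, GFP-positive, CD31-positive, CD45-negative cells recovered per mouse, having checked beforehand that CD31 staining survives digestion.

We then size pools from the lower yields, aiming for about 1,000 sorted cells if half are lost downstream, and allow for mortality. I expect a lower yield than the usual stock would suggest. I'm only moderately sure of that, but confident that this pilot measures the right thing.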